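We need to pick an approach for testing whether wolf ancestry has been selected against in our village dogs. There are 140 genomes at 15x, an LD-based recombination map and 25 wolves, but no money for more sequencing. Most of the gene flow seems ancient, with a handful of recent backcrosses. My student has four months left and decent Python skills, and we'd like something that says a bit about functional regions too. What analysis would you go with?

I'd call wolf tracts, then test whether wolf ancestry falls where recombination is low and functional sequence is dense. Selection against many weakly harmful alleles predicts both, and pooling across the genome gives you more power than hunting individual deserts.

- In month one, phase everything and run both FLARE and RFMix, using the least admixed dogs as references, or public breed genomes if available. Check the wolves for dog ancestry. Analyse recent backcrosses separately, since selection has had little time to act on their long tracts.
- In month two, correlate the two maps at scales from 100 kb to 10 Mb, using Haar wavelets to separate scales. If wolf ancestry is old and rare, they may agree only over megabases. At scales where they agree, regress ancestry on recombination, coding density and callable fraction, with a chromosome block jackknife. Check that results hold with both mean posteriors and thresholded calls. Treat the X separately.
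- In month three, compare coding, conserved and promoter regions with recombination-matched background, treating these fine-scale results as tentative. Run neutral msprime simulations through both callers, because tracts are easier to detect where recombination is low, which can hide selection or even make wolf ancestry look favoured.
- Keep month four for writing.

Your map needs some care, as selection and admixture both distort LD estimates. Repeat the main test with a published dog pedigree map.

If simulations show that the old tracts are too short to call, fall back on f4-ratios within five recombination bins, using public outgroup and reference genomes. I'd skip fitting selection coefficients, which could take the whole four months.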